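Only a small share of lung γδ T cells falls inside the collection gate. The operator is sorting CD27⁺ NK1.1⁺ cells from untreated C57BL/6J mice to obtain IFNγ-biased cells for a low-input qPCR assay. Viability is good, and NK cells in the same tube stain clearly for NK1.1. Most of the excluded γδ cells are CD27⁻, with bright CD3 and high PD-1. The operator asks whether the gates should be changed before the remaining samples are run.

Keep the current gates, and pool more lungs if the assay needs more cells.

An NK1.1 gate does need replacing in FVB/n mice. On that background the marker is higher on CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells, and IFNγ producers should be enriched through CD27 without it. These samples come from C57BL/6J, in which NK1.1 is higher on the CD27⁺, IFNγ-biased population. The conventional strategy is appropriate.

A small target fraction is also normal for the tissue. Vγ6⁺ cells are the largest γδ subset in lung, and the excluded CD3-bright, PD-1-high cells fit their description. Complete the run as follows.

1. Review the parent gates to make sure that they capture live, single lymphocytes positive for CD45, CD3 and TCRδ. Take care that the CD3 gate includes moderately stained cells as well as the brightest ones.
2. Verify the CD27 and NK1.1 cutoffs against their fluorescence-minus-one tubes. T cells can be dimmer for NK1.1 than NK cells are, so do not use the NK peak to set the lower edge.
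3. Estimate how much tissue is needed. Multiply roughly 5,000 sorted γδ T cells per lung by the fraction in your gate, then divide the assay's required cell number by that figure.
4. Pool accordingly within each biological replicate, and collect the CD27⁺ NK1.1⁺ cells. Send CD27⁻ cells to a second tube if an IL-17-biased comparator is wanted.
5. Rerun a small portion to confirm that the cells return to the gate and that few have the Vγ6⁺ profile.
6. If the panel is new, perform the routine functional check. Incubate spare cells from both tubes for three hours in PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A.
7. Lyse the unstimulated cells for qPCR as planned, recording them as an enriched population.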